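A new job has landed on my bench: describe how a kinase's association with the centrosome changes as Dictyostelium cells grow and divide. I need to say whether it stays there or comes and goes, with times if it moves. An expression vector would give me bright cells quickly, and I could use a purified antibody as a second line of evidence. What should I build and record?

First I need a knock-in under the gene's own promoter, because its movies will supply my timing. In Dictyostelium, overexpressed Nek2 and Plk fusions stay at centrosomes all cycle, yet their knock-ins are detectable there only around mitosis. A single-band antibody can give permanent staining too, though that rests on one Nek2 antibody. If my vector and antibody both said "always there," the question would still be unsettled for my kinase.

I'll flank codon-optimized mNeonGreen and a blasticidin cassette with the last 500–700 coding bp, without the stop codon, and 500–700 downstream bp. No promoter goes in. After linearizing, I'll transform mScarlet-α-tubulin cells, select with 4 µg/mL Blasticidin S and verify by genomic PCR.

Faint cells will tempt me to raise expression. My answer will be two differently encoded Neon copies joined by GSSGSS, with the promoter left alone.

I'll start with spinning-disk stacks of about ten slices, 0.3 µm apart, every 15 seconds, and report when the knock-in becomes detectable and fades relative to microtubule breakdown.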